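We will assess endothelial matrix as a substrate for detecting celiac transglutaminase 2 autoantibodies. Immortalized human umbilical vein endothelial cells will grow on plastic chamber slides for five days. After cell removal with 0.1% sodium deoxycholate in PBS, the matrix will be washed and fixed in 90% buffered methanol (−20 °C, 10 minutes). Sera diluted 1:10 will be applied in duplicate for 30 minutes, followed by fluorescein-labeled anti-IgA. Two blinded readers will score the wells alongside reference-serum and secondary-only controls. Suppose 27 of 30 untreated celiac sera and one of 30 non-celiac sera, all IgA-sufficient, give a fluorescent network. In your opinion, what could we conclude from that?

If this result misled you despite good controls, the likeliest blind spot would be antigen identity. Reference serum and secondary-only wells cannot show which matrix protein binds IgA, and antibodies to fibronectin could draw a similar network. However, another antigen would have to be recognized by most celiac sera and almost no others. Endothelial cells deposit transglutaminase 2 on fibronectin, making it much the likelier target, although other reactivity could explain your one positive control subject.

Further back, deoxycholate might strip antigen or disrupt the fibrils. Assembled fibronectin resists this detergent and binds transglutaminase 2 tightly, and substantial damage would not leave networks visible with 27 sera. Partial loss could matter for weak sera, but the three misses don't demonstrate it.

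You could conclude that the matrix works as a substrate for detecting celiac IgA, very probably against transglutaminase 2, with 90% sensitivity and about 97% specificity in this panel. The 95% intervals are roughly 73–98% and 83–100%, and the findings apply to untreated, IgA-sufficient patients. I would compare the four discordant sera with their anti-transglutaminase and endomysial titres, and use matrix from transglutaminase 2-depleted cells if you want to confirm the target formally.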